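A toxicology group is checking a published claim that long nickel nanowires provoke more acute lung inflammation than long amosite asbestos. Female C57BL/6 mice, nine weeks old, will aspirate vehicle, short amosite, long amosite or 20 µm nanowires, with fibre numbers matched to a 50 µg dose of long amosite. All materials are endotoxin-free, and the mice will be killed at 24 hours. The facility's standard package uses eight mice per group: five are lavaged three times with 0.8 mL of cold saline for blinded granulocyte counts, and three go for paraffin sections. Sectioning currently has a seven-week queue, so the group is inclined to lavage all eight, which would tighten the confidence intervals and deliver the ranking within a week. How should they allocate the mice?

Going from five to eight lavaged mice would narrow the confidence interval on a difference between groups by about a quarter, assuming the same variance. That is worth having, provided lavage measures the same thing for both materials.

Endotoxin is excluded, and matching fibre numbers is reasonable for a per-fibre comparison, although the masses will differ. Nickel can release ions, but any resulting inflammation is part of its toxicity. Its magnetism could encourage clumping and alter where the wires lodge, which makes me wonder what the saline will actually reach.

Lavage recovers cells that are loose in open airspaces. Long fibres can lodge at terminal bronchioles and alveolar duct junctions, where granulocytes may be held in adherent aggregates, in the interstitium or behind plugged airways. If that happens more with one material, its count will understate its inflammation, and extra mice will only make a biased ranking more precise. I cannot say that this will happen at 24 hours, but neither the short amosite nor blinding would reveal it. I therefore want tissue.

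Does that require three unlavaged mice? Saline also washes out exudate, shifts loose fibres and can distort alveoli, so lavaged lungs are inferior for describing undisturbed pathology. But my concern is the inflammation that washing leaves behind, and those lungs should show it, paired with each animal's own count. Vehicle lungs will show the washing artefacts. The queue delays only the sections, since fixed and embedded tissue keeps.

I would lavage all eight per group, then inflation-fix those same lungs and submit them for blinded scoring of retained granulocytes. The one-week result should be reported as a ranking of lavage granulocytes, with the verdict on lung inflammation waiting for the sections. I am fairly confident this is the best use of the mice.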